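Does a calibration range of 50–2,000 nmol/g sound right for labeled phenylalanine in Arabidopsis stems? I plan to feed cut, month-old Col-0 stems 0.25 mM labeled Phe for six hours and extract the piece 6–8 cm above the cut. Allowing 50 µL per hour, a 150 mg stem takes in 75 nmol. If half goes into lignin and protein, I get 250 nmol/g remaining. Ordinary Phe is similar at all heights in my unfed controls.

Expect only a few nmol/g there, so calibrate over roughly 0.2–100. Free label above the bottom 2 cm is typically 20–30 times below the basal level, which is itself only tens of nmol/g. The lignifying base probably strips Phe from the xylem, and extra Phe appears to speed its consumption. Your 75 nmol is therefore just a ceiling, and uniform native Phe says nothing about where label goes. The evidence covers few conditions, so run consecutive 2 cm segments from a pilot feeding before fixing the range.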